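In mutation accumulation experiments, it is unsafe to assume that a single-cell bottleneck makes picking position irrelevant, even when colonies are chosen at random. In E. coli passaged on agar, repeatedly picking the center yields lines that grow more slowly and survive heat and ethanol better than lines picked from the edge. These differences persist through freezing and regrowth.

Standardize sampling by transferring from the whole colony:

1. Found all lines from one colony, and freeze the ancestor.
2. Mark each plate before spreading, then choose the colony nearest the mark.
3. Harvest at a fixed age. Between 8 and 24 h, lines transferred from older colonies lose more growth rate per transfer on average.
4. Resuspend the entire colony in PBS, mix well, and dilute and plate for single colonies.
5. Freeze stocks every 50 transfers in 25% glycerol at −80 °C.

Expect growth rates between those of edge and center lines. Intermediate does not establish unbiased: in simulations, even random whole-colony sampling over-represents beneficial mutations.

Colonies contain nutrient and oxygen gradients, so one possible explanation is that the edge selects for fast growth and the center for stress survival. Alternatively, starved center cells may acquire more or different mutations, which mixing would dilute rather than exclude. Mixing standardizes sampling under either explanation, because it draws cells in proportion to their abundance.

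To check existing center-picked lines for a position effect, compare their growth rate and survival after 1 h at 50 °C with those of edge-picked lines passaged in parallel. The ancestor cannot substitute, because accumulation lines tend to slow down anyway, so without matched lines, report the picking position as a possible bias.

The position effect is established for E. coli K12 MG1655 on LB agar at 37 °C, over months of daily transfers with large picks. It is untested in other strains, yeast, minimal media, younger colonies and shorter experiments, or with small or haphazard picks. In those settings, treat position as a variable to control without presuming the same outcome. Its influence on sequence-based mutation rates and spectra is unknown.

By default, choose a colony at random at a fixed age, resuspend all of it, and propagate from the mixture.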